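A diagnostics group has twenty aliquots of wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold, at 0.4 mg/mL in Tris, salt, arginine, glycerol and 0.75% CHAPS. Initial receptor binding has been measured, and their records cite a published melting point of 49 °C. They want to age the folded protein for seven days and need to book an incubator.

The setting follows from the folding equilibrium. Unfolding costs approximately ΔG = ΔH(1 − T/Tm), with temperatures in kelvin, so the unfolded share is 1/[1 + exp(ΔG/RT)], where R = 8.314 J/mol/K.

Anything binding preferentially to unfolded protein reduces that cost and lowers Tm. CHAPS appears to do so here: 49 °C is the detergent-free midpoint, whereas this formulation's is about 37 °C. In a standard 37 °C incubator, ΔG is therefore zero and half the domain is unfolded. At 25 °C, assuming ΔH = 300,000 J/mol for illustration, only about 1% is.

Book 25 °C. Confirm it with a 20–95 °C tryptophan fluorescence ramp, taking Tm at the first transition's steepest change in barycentric wavelength. Stay 10–12 °C beneath it and short of the onset. Then compare binding with −70 °C stock on days 0, 1, 3 and 7.

Include a ramp without CHAPS, since its role is not proven. Reported detergent effects disagree even in direction, so other proteins and detergents need their own measurements.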